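A zebrafish biologist would naturally assume that no liver stain means no liver. Yet larval livers overproducing the protein UHRF1 stop staining with streptavidin while still present, probably because their cells lose specialised functions. Shrinkage is therefore exaggerated.

Similarly, some synuclein deposits in mouse brain lack their customary phosphate tag, for unknown reasons. These often occupy dying cells, so requiring the tag undercounts death. In both cases, the label fails where the tissue is disturbed.

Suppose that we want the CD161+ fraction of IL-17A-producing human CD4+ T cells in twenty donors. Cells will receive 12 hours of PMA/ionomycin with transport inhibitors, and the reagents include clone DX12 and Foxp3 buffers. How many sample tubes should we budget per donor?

The budget depends on whether the label survives treatment, since cells that lose it are misfiled. Here stimulation is the disturbance and CD161 the label. In CD8+ cells its surface level drops, apparently through internalization, so an undercount in CD4+ cells is a reasonable suspicion.

No substitute label may be needed, because DX12 recovers at least some signal in permeabilized CD8+ cells. For the first few donors, budget four tubes plus gating controls: stimulated and unstimulated, each stained for CD161 before fixation or after permeabilization. Divide stimulated by unstimulated CD161+ frequency. If later staining brings this nearer one, and unstimulated tubes agree, continue with two tubes, adding DX12 alongside anti-IL-17A for 30 minutes at 4°C.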